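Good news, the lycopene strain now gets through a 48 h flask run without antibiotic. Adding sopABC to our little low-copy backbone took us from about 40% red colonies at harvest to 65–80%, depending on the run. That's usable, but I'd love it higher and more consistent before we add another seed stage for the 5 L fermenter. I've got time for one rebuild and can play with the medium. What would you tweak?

I'd spend the rebuild on making the plasmid essential, keeping sopABC. Partitioning makes loss rarer, but any cell that does lose the plasmid escapes the lycopene burden and outgrows the rest. The timing of those early losses probably explains your variation, and another seed stage will amplify it.

If you can only change the plasmid, add hok/sok, about 600 bp with its native signals, shielded by a terminator from pathway transcription. It kills most new plasmid-free cells and works in any medium, though escapees eventually accumulate. If you can also change the host, complementing a chromosomal deletion is tighter, and would be my choice. Put dapA on the plasmid in a dapA deletion strain, which you maintain on about 0.3 mM diaminopimelate until it's transformed. Cells that lose the plasmid then lyse, even in ordinary rich medium.

Before building, patch about fifty white harvest colonies onto the antibiotic. If they're sensitive, it's plasmid loss and the plan holds. If many are resistant, the pathway is mutating or switched off, and neither system will help. In that case, sequence a few and use the rebuild for a weaker or tightly inducible promoter.

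On a small backbone, SopB may also spread from sopC and partly silence rep, so compare copy number by qPCR with and without sopABC. If it has dropped, try blocking the spread with LacI in the same rebuild. Flank sopABC with one symmetric lac operator per side, keeping everything else outside, and put lacIq on the backbone to keep them occupied. IPTG and lactose weaken that block, so a lac-driven pathway would need its inducer titrated against both retention and titre.

For the medium, aim to keep production low until the fermenter. If the promoter is lac or ara based, use 0.5 to 1% glucose in buffered seed medium, then produce on glycerol and induce once you have decent biomass. Try 30 °C as well, which often suits lycopene, and compare titre alongside the red fraction, since retention can improve simply because the cells make less.

Keep antibiotic in the seed stages if your process allows it, transfer in late exponential phase, and start each run from a fresh vial of one tested bank. Before committing to the 5 L, passage three flasks through the full number of generations plus ten or so. I'd want to see over 90% red at the end.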